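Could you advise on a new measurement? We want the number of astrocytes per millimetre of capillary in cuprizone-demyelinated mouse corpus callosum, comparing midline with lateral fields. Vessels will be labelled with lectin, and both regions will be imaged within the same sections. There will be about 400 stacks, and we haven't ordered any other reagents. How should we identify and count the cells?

Staining batches are the usual concern, but your regions share sections, so that is covered.

The harder issue is asking one identifier to work equally in two populations. Members lacking it are scored as absent. Vesicles from mouse B cells illustrate this: which standard markers they show depends, for unknown reasons, on the culture stimulus, so a single blot can overlook them.

With 400 stacks you'll be drawn to S100B's easily segmented nuclei. Astrocytes without it would lower your ratio, making their region's capillaries seem poorly served.

That would happen laterally, where S100B misses up to around a third of GFAP-positive cells, against very few at the midline. Let coverage govern your order. Buy GFAP for counting, plus S100B, SOX10 and DAPI to check its coverage in each region. Keep sampling positions fixed, and validate automated GFAP scoring against blinded manual counts.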